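Comparing a mouse ear's ultraviolet-exposed face with its shaded face seems to reveal a large pigment gain. But the shaded face loses deep pigment, for unknown reasons, so the comparison exaggerates what the exposed face acquires.

Likewise, urine metabolites are divided by overall urine concentration to allow for drinking. A background signal that never dilutes then appears to rise as the urine becomes watery. Both corrections assume a relationship between measurement and reference that does not hold.

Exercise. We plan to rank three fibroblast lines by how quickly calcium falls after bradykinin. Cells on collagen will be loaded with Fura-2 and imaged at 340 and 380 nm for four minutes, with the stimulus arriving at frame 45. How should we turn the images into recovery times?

Solution. The answer rests on a quotient, and a quotient cancels only changes that are proportional in its two parts. Like the shaded face, the 380 nm signal changes too, and like the urine background, its partner need not follow. Downward drift shortens apparent recovery and upward drift lengthens it, potentially reordering the lines.

Fura-2's two signals can fade unequally, so remove drift first. Fit D(t) = a·exp(−bt), with b of either sign, to the field-averaged, background-subtracted ratio before frame 45. Exclude the final frames, where calcium often lingers. Extend the curve, multiply each cell's ratio by D(0)/D(t), subtract its corrected baseline, and then fit the decline from the peak.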